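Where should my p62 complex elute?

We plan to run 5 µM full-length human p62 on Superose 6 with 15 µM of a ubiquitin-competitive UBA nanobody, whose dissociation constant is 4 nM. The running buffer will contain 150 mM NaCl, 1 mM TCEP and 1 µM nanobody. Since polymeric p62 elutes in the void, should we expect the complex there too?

Best answer. Dissociation on the column is the usual concern, but your buffer keeps free nanobody far above the dissociation constant.

The weaker assumption is that a polymer survives any binder that avoids its assembly domain. Binding elsewhere can still break it up, and losing neighbours can outweigh gaining a partner. Your nanobody adds only about 13 kDa per subunit, so p62 could emerge much later, and an empty void could be mistaken for precipitation.

One nanobody of this description moves p62 to roughly the position of an oligomerization-defective mutant, although PB1 remains intact. Nobody knows how, and yours may differ, but plan for that shift. Run wild-type p62 and K7A/D69A separately as landmarks, plus nanobody alone. Collect from the void through the free nanobody, looking especially at the mutant's position and slightly earlier. If the oligomers have come apart, gels should show the missing p62 reappearing there at full length.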